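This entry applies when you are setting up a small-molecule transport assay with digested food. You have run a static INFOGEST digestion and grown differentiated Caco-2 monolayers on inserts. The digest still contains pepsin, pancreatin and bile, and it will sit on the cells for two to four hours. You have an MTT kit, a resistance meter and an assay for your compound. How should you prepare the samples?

Most people would remove the enzymes with a 10 kDa filter and confirm viability by MTT. However, that filtrate sharply lowers transepithelial electrical resistance (TEER) at 1:10, usually with normal MTT readings, so leakage can pass for absorption. Use 3 kDa, which generally preserves the barrier.

1. Process a water digest alongside the food.
2. Centrifuge at 4,500 × g for 10 minutes, then ultrafilter the supernatant through 3 kDa at 4,000 × g for 60 minutes, both at 4°C.
3. Filter at 0.22 µm and store at −80°C.
4. Dilute 1:10 in serum-free, phenol red-free DMEM and apply to washed monolayers.
5. Divide each well's after/before TEER ratio by that of medium-only controls. Require this value and viability to reach 80% of control.

A failing water digest implicates digestive fluids, while failure of the food alone implicates compounds it released. Dilute further in either case. Tolerance of 1:5 depends on the food. Results are mixed between laboratories, so pilot every food at every exposure time, and check that your analyte survives filtration.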